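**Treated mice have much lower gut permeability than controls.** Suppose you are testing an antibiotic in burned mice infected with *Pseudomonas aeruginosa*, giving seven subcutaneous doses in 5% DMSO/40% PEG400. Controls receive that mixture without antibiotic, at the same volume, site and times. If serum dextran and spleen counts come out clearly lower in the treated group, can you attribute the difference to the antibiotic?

Yes. Misattribution arises when the comparison is with uninjected animals, because repeated doses of this vehicle reduce gut leak and bacterial spread in infected, burned mice on their own. Your controls receive the same injections, so both groups get that benefit, whether it comes from the solvents or the fluid. A clear difference between them shows what the antibiotic adds, although its size could differ in another formulation. You need no further pilot or change of solvent. Keep the vehicle, analyze the two groups as usual, and report the antibiotic's effect against this control.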